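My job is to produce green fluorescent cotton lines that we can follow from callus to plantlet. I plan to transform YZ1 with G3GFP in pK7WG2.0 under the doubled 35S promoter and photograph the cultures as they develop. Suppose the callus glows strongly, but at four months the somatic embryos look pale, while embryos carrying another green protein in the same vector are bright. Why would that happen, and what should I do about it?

That is how G3GFP behaves in this system. It looks about as strong as sfGFP and Clover in callus, then turns pale in four-month embryos while those two stay bright. All three also look good in transient tobacco assays, so neither early check would warn me.

My first instinct would be to blame the promoter. But doubled 35S drives bright sfGFP and Clover in these embryos, which rules out its being generally inactive there. The cause might be the variant itself, or it might be silencing in particular lines. The mechanism is unknown.

I can still choose a reporter. Both sfGFP and Clover remain visible in regenerated plants and their offspring. They dim in older, chlorophyll-rich tissue, so I should photograph young organs.

If the project requires an untested green variant, I will need to assess it this way.

1. I will raise about ten independent fluorescent lines of it and ten of sfGFP, matching vector and promoter. A single line could mislead me about the whole construct.
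2. I will image each as callus and as stage-matched four-month embryos, using fixed, unsaturated settings.
3. I will subtract empty-vector background and divide candidate brightness by reference brightness at each stage.
4. If the ratio falls in nearly all lines, I will switch reporters. If only some lines fade, I will keep the bright ones.
5. If the embryos stay bright, I will keep the candidate and confirm it in the organs we need. If both reporters fade throughout, I will troubleshoot expression and imaging first.

Nothing in this job calls for a special variant, so I will replace G3GFP with sfGFP before transforming and carry several independent lines forward.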